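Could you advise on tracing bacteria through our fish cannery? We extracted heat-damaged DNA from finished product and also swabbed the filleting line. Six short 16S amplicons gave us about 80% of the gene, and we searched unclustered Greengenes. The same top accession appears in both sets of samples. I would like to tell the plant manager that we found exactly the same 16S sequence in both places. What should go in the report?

Data like these come from copying separate pieces of the gene and searching for references compatible with those pieces. The gaps go unread, so references differing only there tie, and the software may print just one. With your coverage, only about 40% of Greengenes entries are expected to be unique. That improves on roughly 20% for V4, but your accession could easily represent several sequences.

Check it directly. After removing duplicates and settling how to treat ambiguous bases, predict your products from every database entry, permitting about two mismatches per primer. Remove primers and unread bases. Collect entries with matching patterns across all six regions, counting nonamplification as a distinct state, and see how many share your hit's pattern.

Then separate the real reads by primer, estimate one set of abundances per sample by maximum likelihood across regions, and report the whole matching group with its shared taxonomy. Say that both locations match over the bases sequenced. Even a lone database hit cannot exclude an uncatalogued relative or establish a common source.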